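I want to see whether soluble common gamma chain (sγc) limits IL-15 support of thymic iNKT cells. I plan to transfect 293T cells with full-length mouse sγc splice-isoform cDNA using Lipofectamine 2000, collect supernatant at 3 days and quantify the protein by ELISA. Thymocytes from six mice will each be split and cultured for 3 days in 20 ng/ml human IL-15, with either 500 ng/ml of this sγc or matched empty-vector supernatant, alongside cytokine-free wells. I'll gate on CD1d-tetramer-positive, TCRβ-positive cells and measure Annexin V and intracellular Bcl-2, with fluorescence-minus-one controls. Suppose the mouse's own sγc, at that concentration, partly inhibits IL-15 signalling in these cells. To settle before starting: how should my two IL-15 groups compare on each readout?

The direction follows from what IL-15 does for these cells: it signals through IL-2Rβ and membrane γc to activate STAT5, which sustains Bcl-2 and survival. Partial inhibition should weaken both effects, provided your reagents deliver it.

One concern is pairing human IL-15 with mouse sγc. However, human IL-15 signals well through the mouse receptor, and sγc is understood to interfere by binding receptor chains such as IL-2Rβ, which are still the mouse's own. Your full-length splice isoform also retains the C-terminal cysteine needed for dimerization, and 293T cells should fold and secrete it properly. Neither choice is likely to abolish its activity.

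Another is that 20 ng/ml IL-15 could leave enough spare signal to maintain survival despite inhibition. That could narrow the Annexin V difference, especially as cells that die early disintegrate and escape counting. Erasing both differences would require the remaining signal to saturate both responses for three days, which is less likely given the inhibition you suppose. Bcl-2 is a graded readout and may separate more clearly. Measure it in live cells, and keep dying cells within your Annexin V scatter gate.

Within each mouse, expect the IL-15 plus sγc wells to have a higher percentage of Annexin V-positive iNKT cells and lower Bcl-2 fluorescence than the IL-15 plus empty-vector wells. Because inhibition is partial, the sγc group should fall between that control and the cytokine-free wells, which should show the most death and the least Bcl-2.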